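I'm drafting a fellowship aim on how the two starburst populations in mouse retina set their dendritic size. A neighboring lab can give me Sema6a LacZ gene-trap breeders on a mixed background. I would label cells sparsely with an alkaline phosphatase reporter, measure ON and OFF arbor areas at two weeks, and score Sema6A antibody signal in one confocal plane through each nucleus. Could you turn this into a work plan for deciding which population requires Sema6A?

Build the aim around a germline deletion. Both populations express Sema6A and require it, and at two weeks the deletion leaves OFF arbors only a little over half size. The breeders you've been offered show the ON defect while their OFF cells appear normal. Add a stain that can miss OFF-cell protein, and you would have two observations supporting the same wrong answer.

1. **Begin the crosses now.** Pair a floxed male with a Sox2-Cre female, take the deleted allele through five generations of backcrossing to C57BL/6, and intercross. Budget more than a year.

2. **Verify the allele.** Show by western blot that homozygotes have lost the protein. Use a validated antibody or tag, and load a positive control.

3. **Replace the single plane with a stack.** One cell can seem negative at its middle and positive near its dendrites, even when the protein is tagged.

4. **Get independent expression data at several ages.** A tagged allele and single-cell RNA sequencing both show expression in OFF cells. I suggest them for that reason, and not because of any direct contest with the antibody there.

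5. **Validate the trap before using its negatives.** I think it retains some activity, but without a matched comparison, age, sampling and strain remain candidates. Bring your mixed stock onto C57BL/6, and examine trap homozygotes, deletion homozygotes and wild types at the same age with the same reporter. You can look for residual normal transcript by RT-qPCR, but its absence says nothing about an active fusion protein.

6. **State your decisions in advance.** A more severe deletion phenotype means retiring the trap for this question. Equivalent defects mean either line is usable. Two normal-looking mutants mean reporting no defect in those conditions.

Write the verified deletion into the fellowship as the primary test for both populations.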